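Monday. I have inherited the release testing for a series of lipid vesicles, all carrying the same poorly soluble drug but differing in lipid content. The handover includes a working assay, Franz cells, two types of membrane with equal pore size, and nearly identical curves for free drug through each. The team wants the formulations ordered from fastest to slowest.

Most people would pick whichever membrane best separates solution from one formulation. But if vesicles stick to it, I would be rewarding an artifact. Those matching curves involved no vesicles, so the membranes could still give opposite orders.

I need every formulation replicated on both, starting with the most lipid-rich. I'll compare rate (slope against root time), lag (horizontal intercept squared) and drug recovered by sonicating used membranes in ethanol. If the between-membrane rate ratio drifts with composition beyond scatter, I have interference. A membrane showing slower release, longer delay and more trapped drug is out.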